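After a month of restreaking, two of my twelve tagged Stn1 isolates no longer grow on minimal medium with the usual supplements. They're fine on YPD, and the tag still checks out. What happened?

My best bet is that those two picked up a new nutritional requirement, which became fixed when you restreaked from single colonies. YPD would hide it, and the tag would be unaffected. Two in twelve is a lot for spontaneous mutation, though, so consider these explanations:

- The tagged Stn1 may be partly defective and raising the mutation rate. Poor capping exposes single-stranded DNA, which mutates readily and in a minority of cells can extend tens of kilobases from chromosome ends. Neither a correct tag nor normal growth proves a fully functional protein.
- They may have lost a marker that your supplements don't cover. This becomes the favorite if the marker is on a plasmid or between repeats. One next to a telomere could also be silenced.
- They may be petite, which is common and can make growth on minimal medium poor, although it rarely stops it on glucose.

Streak both beside the parent, a good sibling and their earliest stocks on fresh supplemented minimal, synthetic complete and YP glycerol, all at the same temperature. Failure on glycerol indicates a petite, and failure of the controls on minimal indicates bad plates. If complete medium rescues them, use dropout plates to identify the missing nutrient.

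- If it matches a marker they should carry, check that locus or plasmid by PCR.
- If it is new, cross to wild type and look for 2:2 segregation independent of the tag, then find the gene by complementation or sequencing. Different requirements in the two isolates suggest independent mutations, while an identical mutation suggests a shared origin.

If these are new mutations, test whether the tag is to blame by comparing telomere length and canavanine resistance rates in early tagged isolates and the parent at the temperature you used for restreaking, bearing in mind that CAN1 can miss effects confined to the very ends. If either is abnormal, try a longer linker or tag the other terminus.

Either way, retire those two and work from early frozen stocks, or remake the strain, since the other ten have had the same month of passaging.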